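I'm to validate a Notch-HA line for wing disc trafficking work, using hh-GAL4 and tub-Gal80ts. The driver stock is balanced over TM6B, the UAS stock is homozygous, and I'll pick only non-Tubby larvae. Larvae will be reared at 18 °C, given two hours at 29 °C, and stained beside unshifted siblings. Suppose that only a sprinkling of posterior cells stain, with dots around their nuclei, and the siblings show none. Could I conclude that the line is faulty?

Mixed genotypes aren't an issue, since excluding the balancer leaves only larvae with the same transgenes.

But I'd be judging a system just after switch-on by the standard of its finished pattern. A response that ends up widespread can begin in scattered cells, and its product needs time to get anywhere.

I might read the patchiness as silencing and the dots as aggregates, and discard a good line.

In fact, this is what a two-hour release normally gives: separate labelled cells, with new Notch in perinuclear endoplasmic reticulum. Cells probably get free of Gal80ts at different times. The familiar subapical honeycomb belongs to inductions of around 14 hours.

I'll confirm the dots with Calnexin, then use those sparse cells for a pulse-chase at 18 °C. A working construct should reach the Golgi by about one hour, the apical membrane by two, and endosomes by four. I'll check that progression with markers before passing judgement.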